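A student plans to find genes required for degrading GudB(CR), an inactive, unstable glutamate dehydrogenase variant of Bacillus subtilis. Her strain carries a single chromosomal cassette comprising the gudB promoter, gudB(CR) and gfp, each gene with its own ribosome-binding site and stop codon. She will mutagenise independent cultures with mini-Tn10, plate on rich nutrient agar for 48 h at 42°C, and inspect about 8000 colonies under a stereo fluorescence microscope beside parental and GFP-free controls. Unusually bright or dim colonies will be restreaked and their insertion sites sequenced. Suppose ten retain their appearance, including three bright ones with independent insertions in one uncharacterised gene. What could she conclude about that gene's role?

Inside each cell, the cassette yields one messenger RNA but two separate proteins. A ribosome translates gudB(CR), reaches its stop codon and releases the unstable enzyme. GFP is started from its own ribosome-binding site and folds independently. When the degradation machinery captures GudB(CR), no GFP is attached to be destroyed with it. A mutant unable to degrade GudB(CR) would therefore accumulate that protein while remaining about as green as its parent.

Over 48 hours at 42°C, cells exhaust local nutrients and many enter stationary phase, so colony thickness, oxygen supply and autofluorescence can affect brightness. This could obscure small differences, but the controls and restreaking make strong, heritable changes credible. More precise fluorescence measurements would not rescue the screen, because the signal still would not follow GudB(CR) destruction.

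Three independent insertions are good evidence that disrupting this locus increases colony fluorescence. The likeliest explanation is that the gene, or a downstream neighbour, directly or indirectly limits reporter expression, for example through gudB promoter activity or transcript stability. Effects on GFP accumulation through altered growth are also possible. She cannot conclude that it is required for GudB(CR) degradation. To find such genes, she should repeat the screen with an in-frame GFP-GudB(CR) fusion, first confirming that the fusion remains unstable, and test candidates by following GudB(CR) loss on Western blots after blocking translation.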